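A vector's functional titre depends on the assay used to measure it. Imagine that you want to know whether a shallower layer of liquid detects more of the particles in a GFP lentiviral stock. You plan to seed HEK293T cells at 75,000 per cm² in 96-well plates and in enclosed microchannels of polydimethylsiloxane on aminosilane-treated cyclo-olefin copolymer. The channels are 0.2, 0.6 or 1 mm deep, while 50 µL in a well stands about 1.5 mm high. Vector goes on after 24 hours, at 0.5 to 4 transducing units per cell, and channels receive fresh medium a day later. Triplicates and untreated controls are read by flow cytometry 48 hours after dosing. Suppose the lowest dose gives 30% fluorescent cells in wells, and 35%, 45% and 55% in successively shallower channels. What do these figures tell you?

Shallower liquid detects more of the particles, giving a little over twice the apparent titre at 0.2 mm as in wells. Allowing for multiply transduced cells with −ln(1 − fraction fluorescent), the figures become about 0.36, 0.43, 0.60 and 0.80 events per cell. This makes physical sense: particles diffuse only around a millimetre or less before losing activity, so more reach cells when they start nearby.

The channels differ from wells in surface and feeding, but all three share those features, so neither explains the trend among them. If the triplicates agree, the well assay is missing functional particles, and even the shallowest channel gives only a lower bound.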